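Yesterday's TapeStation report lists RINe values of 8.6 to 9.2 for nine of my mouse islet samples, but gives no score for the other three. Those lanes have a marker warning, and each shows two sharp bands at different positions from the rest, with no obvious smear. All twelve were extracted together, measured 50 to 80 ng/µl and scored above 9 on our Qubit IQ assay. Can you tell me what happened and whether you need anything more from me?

Most likely the software missed or misassigned the lower marker in those three lanes, and your RNA is fine. Each lane is aligned to that marker, so a wrong assignment shifts the 18S and 28S bands and can prevent scoring. Two sharp bands without a smear are good evidence of intact RNA, stronger than the Qubit IQ scores.

I don't need anything more, and there's no reason to extract again. Ask whoever ran the tape to open the original file, view the traces unaligned and compare the three with a good lane. If the marker peak is there, assigning it manually and checking the ribosomal peak assignments should restore the scores.

If the marker is faint or absent, the likely cause is too little sample buffer, poor mixing or a bubble, and those three need rerunning. For standard RNA ScreenTape, combine 1 µl RNA with 5 µl sample buffer, vortex for a minute and spin down. Heat at 72°C for three minutes, chill on ice for two and spin again. Your concentrations are within range, and one of the nine scored samples makes a useful control.

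If you send material for a rerun, 3 µl aliquots are plenty. Should the warning recur, a Bioanalyzer run will give you an independent score.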